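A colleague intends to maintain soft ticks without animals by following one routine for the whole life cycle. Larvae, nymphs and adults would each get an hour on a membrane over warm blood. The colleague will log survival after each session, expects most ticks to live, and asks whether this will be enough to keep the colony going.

The routine suits nymphs and adults, but risks stopping the colony at the larval meal. In at least one species, the experience of rearers is that larvae feed poorly through membranes. A survival log could hide this, because hungry larvae still count as alive.

The better bet is to submerge larvae, at 14–32 days old, in heparinized bovine blood, using five per 100 µL overnight at 35°C. The blood should be Borrelia-negative by PCR and within a week of collection. Wash them three times with phosphate-buffered saline, dry them, and tube the engorged ones separately with ventilation. Record engorgement, deaths and moults for every larva exposed.

Although not demonstrably better than membranes, this sustains Ornithodoros tholozani from one source population, with mean larval mortality under 10%. Another species calls for comparing nymph yield against intact and perforated Parafilm under matched conditions, and larvae that already feed well or moult unfed need no change.

The review recommends making immersion the larval default and beginning membrane feeding with first-stage nymphs.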